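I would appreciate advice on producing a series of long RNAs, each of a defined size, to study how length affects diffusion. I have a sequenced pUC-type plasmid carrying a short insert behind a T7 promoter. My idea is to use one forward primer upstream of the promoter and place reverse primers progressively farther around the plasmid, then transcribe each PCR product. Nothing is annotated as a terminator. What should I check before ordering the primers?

Find out which of your templates reach the replication origin. T7 polymerase can terminate within a pUC-type origin, so in your longer preparations roughly half the molecules could be the same short RNA. Perfectly clean PCR products would still carry the sequence responsible.

1. On the map, start at the first transcribed base and move with the polymerase to the nearest boundary of the origin. Take this distance as the ceiling for this plasmid, whatever the annotation says.
2. For sizes below the ceiling, order the reverse primers you planned.
3. For larger sizes, subtract the ceiling from your longest target and clone at least that much additional DNA between promoter and origin. Then position every reverse primer before the origin. Alternatively, amplify the series from a long, origin-free source using a forward primer that carries the promoter. This redesign is the step that matters most.
4. Verify that each template contains a single T7 promoter, especially if you add one by primer to plasmid-derived DNA.
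5. Transcribe each on a small scale, add DNase, and examine the RNA on a denaturing gel. The substitute sequence may bring stops of its own.
6. If a shorter band appears, locate its endpoint on the map. A fixed stop gives the same band as the reverse primer moves outward, and an insertion upstream of it lengthens that band by the inserted amount.
7. Estimate the fraction stopping as p = S/(S + F), where S and F are the short and full-length band intensities, each divided by its RNA length. Raw brightness undercounts short molecules.
8. Where redesign is impossible, excise the full-length RNA from a gel, and scale the reaction to cover both termination and recovery losses.

A terminator-like sequence is suspected, but it has not been pinpointed. Treat one half as a planning figure, and use steps 5 to 7 to test your own conditions, particularly if you read the origin in the opposite direction.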